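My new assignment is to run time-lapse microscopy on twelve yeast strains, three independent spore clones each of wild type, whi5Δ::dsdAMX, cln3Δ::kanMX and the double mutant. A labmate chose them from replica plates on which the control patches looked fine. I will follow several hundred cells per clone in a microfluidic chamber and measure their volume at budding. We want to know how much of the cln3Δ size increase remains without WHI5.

Before booking the microscope, I need to know what these twelve tubes contain. Their WHI5 status was inferred from growth on D-serine, which can be a much less dependable guide than growth on G418. Good control patches do not show that every spore background scores correctly, and a tidy ratio in the original cross could conceal errors running both ways.

With three clones per class, a single wrong clone pulls its class mean a third of the way toward another genotype. Imaging more cells would only make that wrong mean more precise.

So I will amplify the WHI5 locus from each imaging stock, including the six that supposedly retain the gene. An outside primer paired with one primer in dsdAMX and another in WHI5 will identify each allele by band size. Both parents and a template-free tube go alongside. With so few strains, I can check CLN3 too.

I cannot assume any are wrong, since the marker's reliability is only sparsely documented. I will retest any mismatch from a single colony and replace misassigned clones before filming.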